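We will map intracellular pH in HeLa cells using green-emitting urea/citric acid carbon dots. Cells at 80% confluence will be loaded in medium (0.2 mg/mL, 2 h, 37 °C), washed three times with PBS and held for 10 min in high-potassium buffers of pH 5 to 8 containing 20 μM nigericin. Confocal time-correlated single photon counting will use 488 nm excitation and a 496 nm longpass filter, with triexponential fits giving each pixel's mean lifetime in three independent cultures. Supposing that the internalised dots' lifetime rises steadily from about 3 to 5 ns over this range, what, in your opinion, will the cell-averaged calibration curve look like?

Following the dots into the cell, many will probably end up in endosomes and lysosomes, while the washes remove most free material. Those vesicles must follow the buffer pH, or their dots would stay near 3 ns and flatten the curve. However, nigericin also reaches internal membranes, and 20 μM in high potassium for ten minutes is a reasonable clamp. A residual offset of 0.3 pH units would cost only about 0.2 ns. Location matters more for your later maps, which will report the compartments holding the dots.

The photons then pass through a filter that also admits cellular flavin fluorescence, and a triexponential fit will fold this into the mean. Taking that background as roughly 2.5 ns, a 10% photon share would move intensity-weighted endpoints from 3 and 5 ns to about 2.95 and 4.75 ns. To halve the span, it would have to supply half the photons. HeLa autofluorescence at 488 nm is usually weak, so that is unlikely after loading at 0.2 mg/mL. Unloaded cells imaged at the same settings will give you the actual share.

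I would therefore expect a steadily rising calibration curve, from about 3 ns at pH 5 to close to 5 ns at pH 8. The average slope should be roughly 0.6 to 0.7 ns per pH unit, with perhaps slight compression at the alkaline end.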